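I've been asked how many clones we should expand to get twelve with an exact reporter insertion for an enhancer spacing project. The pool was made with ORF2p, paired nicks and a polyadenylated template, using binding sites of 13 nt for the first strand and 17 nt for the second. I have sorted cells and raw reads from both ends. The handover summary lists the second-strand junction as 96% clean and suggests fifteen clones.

I can't budget from that 96%, because it describes the reliable end. ORF2p favors poly(A) and extends mismatched primers, so the first strand apparently often starts on the tail. That would alter our spacing while leaving the reporter lit.

First I'll divide indel-free reads by all quality-passing reads at the first-strand junction. I need to confirm that processing retained insertions of tens of bases and deletions of 40–80 bp. With a 13 nt site, I should be prepared for about 0.5.

Assuming one insertion per clone and independent ends, the average number needed is twelve divided by the product of the two clean fractions. That would be 12 / (0.5 × 0.96), or 25, before any safety margin. Fifteen would give only about seven.

Rebuilding with both sites near 30 nt might raise the first fraction to 0.8 at similar efficiency, requiring about sixteen. I won't go to 50 nt, which lowers efficiency. That forecast rests on one locus, so I'd remeasure both junctions and verify the final clones with spanning long reads.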